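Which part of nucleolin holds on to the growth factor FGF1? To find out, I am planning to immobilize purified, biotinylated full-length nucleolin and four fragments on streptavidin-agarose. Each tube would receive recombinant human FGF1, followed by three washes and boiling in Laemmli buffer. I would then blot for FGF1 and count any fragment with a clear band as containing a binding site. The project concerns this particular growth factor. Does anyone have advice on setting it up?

**Best answer:** What catches my eye is free FGF1 meeting streptavidin-agarose. Recombinant FGF1 binds strongly to these beads themselves, for reasons that remain unexplained. Boiling releases that material together with anything bound to nucleolin, so a fragment with no binding site could give a clear band.

Find out how large this background is under your conditions before using the fragments.

1. Prepare equal volumes of empty resin and resin loaded with full-length nucleolin.
2. Give both your planned FGF1 dose, incubation and washes.
3. Boil them and blot the eluates side by side, with known fractions of the input to show how much was retained.
4. Proceed if the empty resin holds far less FGF1 than the nucleolin resin.
5. Otherwise, try a different blocking treatment, different washes or another support. Repeat both tubes after each change, because a harsher wash might also remove real binding.
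6. Once conditions pass, run the fragments alongside empty resin and measure how much of each fragment was captured. Calculate (FGF1 signal − empty-resin signal) ÷ captured fragment, using molar amounts because the fragments differ in size.
7. Lower the FGF1 dose stepwise before saying that a fragment binds as tightly as the whole protein. Saturation conceals differences.

The related protein FGF2 is a workable replacement for testing ligand binding by the receptor FGFR1, but it would not tell you where FGF1 binds.

**Reply from the poster:** If I block the beads or buy magnetic ones, can I count on that fixing it?

**Answer:** No. Those are reasonable things to try, but neither is a demonstrated cure. The same two tubes will tell you whether a change helps. Start with blocking, move to another support if needed, and map the fragments with the first setup that leaves the empty lane far weaker than the nucleolin lane.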